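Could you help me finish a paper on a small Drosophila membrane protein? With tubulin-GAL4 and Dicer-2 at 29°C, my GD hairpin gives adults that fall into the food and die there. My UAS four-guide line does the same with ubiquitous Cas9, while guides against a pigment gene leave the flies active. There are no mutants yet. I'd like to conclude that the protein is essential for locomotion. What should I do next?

Make a germline null before claiming that. Unrelated side effects can leave flies equally helpless, and your pigment guides cannot reveal what your other guides damage. Cross the four-guide line to nos-GAL4 with UAS-Cas9, sequence two independent frameshifting deletions, and score trans-heterozygotes at 29°C in vials inverted before eclosion. If they are immobile, claim the requirement, ideally with rescue. If they walk, express each reagent in null and wild-type flies. Compensation should protect the nulls, while continued immobility exposes that reagent's artifact. Meanwhile, describe the requirement as unconfirmed.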